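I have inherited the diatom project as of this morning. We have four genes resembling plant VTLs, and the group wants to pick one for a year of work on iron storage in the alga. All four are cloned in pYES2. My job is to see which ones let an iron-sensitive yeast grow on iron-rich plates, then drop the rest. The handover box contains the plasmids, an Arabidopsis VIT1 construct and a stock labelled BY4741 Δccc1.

Since a negative gets a gene discarded, I need to think hardest about the host. Plant VTLs that rescue Δccc1 in DY150, a W303 derivative, can do nothing visible in BY4741. Using the stock in the box might cost us a working transporter.

I will therefore request DY150 Δccc1 and its parent before transforming anything. The evidence is slim and concerns plant proteins, so I cannot assume diatom proteins behave alike. Running my plasmids in both backgrounds would tell me.

Each background needs its own wild type with empty vector, mutant with empty vector and mutant with VIT1. I should also borrow a VTL known to rescue, as VIT1 could work where a weaker protein goes undetected. I will spot fivefold dilutions on uracil-free galactose agar with and without 5 mM FeSO4, check that the controls separate only on iron, and look for growth beyond the empty-vector mutant.

No gene comes off our shortlist on a BY4741 result alone. Even a DY150 negative might still transport iron in the alga.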